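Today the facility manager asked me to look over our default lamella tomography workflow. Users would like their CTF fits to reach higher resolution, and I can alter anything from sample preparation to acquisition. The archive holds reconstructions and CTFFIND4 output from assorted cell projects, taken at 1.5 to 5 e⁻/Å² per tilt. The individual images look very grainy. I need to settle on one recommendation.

Graininess makes me want more electrons, but at these exposures I should expect them to make an untilted fit more confident without carrying it much further. The better predictor of its limit is how thick the lamella is at that spot.

I'll pair each archived tomogram's thickness with the fitted resolution of its untilted view and plot the pairs, keeping scores apart. My recommendation will be to mill down to wherever that curve meets the user's goal. It's only an association, so the next thinner batch must show longer fits before this becomes our default.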